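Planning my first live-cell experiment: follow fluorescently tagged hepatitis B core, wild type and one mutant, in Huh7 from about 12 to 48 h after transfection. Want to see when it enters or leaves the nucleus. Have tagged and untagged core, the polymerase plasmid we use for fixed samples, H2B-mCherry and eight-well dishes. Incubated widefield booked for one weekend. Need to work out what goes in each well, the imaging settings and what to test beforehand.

I'd use tagged core as a tracer, about one part to four parts untagged, because fluorescent tags can disrupt capsid assembly and localisation. Keep polymerase plasmid below about a fifth of the total core plasmid mass, even if you use more for fixed samples, since excess tends to hold core in the cytoplasm. That limit is only a rough guide.

Seed about 20,000 cells per well and transfect roughly 250 ng DNA: 200 ng total core, 30 ng polymerase and 20 ng H2B-mCherry. Use two wells each for wild type and mutant with polymerase, one each without it (substituting carrier), one for H2B alone, and one wild type plus polymerase well imaged only at the end to check for light damage.

Start with a 40x objective, hardware autofocus and four to six fields per well every 20 minutes, using low light, 100 to 200 ms exposures and 2x2 binning. Use phenol red-free complete medium at 37°C with humidified 5% CO2, and let the dish settle for an hour. Leave headroom, as cells will brighten considerably.

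Beforehand, fix cells at 12, 24 and 48 h and compare the tagged mix with antibody-stained untagged core. If they disagree, lower the tagged fraction or fall back on a fixed time course. Try to get one overnight trial for drift and bleaching.

Measure nuclear to cytoplasmic ratios per cell and mark every division, because nuclear envelope breakdown can redistribute core and masquerade as transport. Wild type can itself start out nuclear and turn cytoplasmic as it accumulates, so compare the mutant at matched times and brightness.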